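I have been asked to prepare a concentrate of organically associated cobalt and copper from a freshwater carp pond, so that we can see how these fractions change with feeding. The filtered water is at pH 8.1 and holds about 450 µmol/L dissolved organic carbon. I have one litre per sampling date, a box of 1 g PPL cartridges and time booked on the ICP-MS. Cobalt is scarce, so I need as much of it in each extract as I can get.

My instinct is to leave the pH alone, since acid dissociates complexes. But the cartridge has to catch the ligands first, and at pH 8 most are charged and will run through with their metals. Protonating them at pH 2 retains roughly four times the carbon.

Metal yield ratio equals carbon yield ratio times the fold change in metal per carbon. Copper per carbon roughly halves, so I should still get double. Cobalt per carbon barely moves, so I should get fourfold. The copper advantage would vanish by mid-estuarine salinity, but this pond is fresh.

I will reserve aliquots for carbon and total metals, then bring the filtrate to a measured pH of 2 with trace-metal-grade HCl. After conditioning with methanol and 0.01 M HCl, I will load slowly, rinse with two cartridge volumes of that acid, dry under nitrogen and elute with at least 5 mL methanol.

Those factors apply to rivers, so I will check spare pond water in replicate at both pH values, with blanks. My results will be labelled as metal extractable by PPL at pH 2.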